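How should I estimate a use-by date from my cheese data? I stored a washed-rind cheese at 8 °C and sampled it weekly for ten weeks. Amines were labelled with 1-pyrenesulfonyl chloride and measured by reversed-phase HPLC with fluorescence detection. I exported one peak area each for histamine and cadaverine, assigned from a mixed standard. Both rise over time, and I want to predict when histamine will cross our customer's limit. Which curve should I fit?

Revisit the integration before fitting anything. Unlike linear amines, histamine can leave this labelling reaction as three excimer-emitting products with equal mass and very different retention times. If your chosen peak's share varies, your predicted date moves too.

This behaviour is only thinly documented, so run pure histamine at a few concentrations, plus a blank, and identify every peak that scales with it. Check especially just beyond cadaverine, since part of that apparent rise could be histamine. If resolution there is under 1.5, alter the gradient and reanalyse. Sum the histamine peaks in the standards and each week's cheese, recalibrate, and then model the crossing time.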